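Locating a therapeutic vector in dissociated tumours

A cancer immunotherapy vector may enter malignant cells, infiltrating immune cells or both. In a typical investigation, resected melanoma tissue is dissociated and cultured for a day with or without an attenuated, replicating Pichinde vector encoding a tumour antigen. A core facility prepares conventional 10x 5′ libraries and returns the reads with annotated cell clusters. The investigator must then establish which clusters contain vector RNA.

The decisive step is to extend the alignment reference. Enter the coding sequences for NP, GP, L, Z and the transgene as additional genes, and reprocess all cultures. If the transgene resembles a human gene expressed by the tumour, base the calls on the four viral genes.

No change to library preparation is normally called for. The absence of poly(A) tails on arenavirus RNAs suggests that oligo-dT should miss them, yet the stock 5′ chemistry recovers them well. Repeating the work with custom primers can thus waste irreplaceable tissue.

Score cells with any vector count as positive, and express them as a fraction of each cell type in each patient. Untreated cultures should have none. Use lymphocytes and empty droplets from treated cultures to judge ambient RNA, tightening the threshold where necessary.

In cultured blood cells, about one monocyte in three is positive at this time. Performance in tumour material is not established, so begin with a pilot specimen and an independent readout, such as flow cytometry for viral protein. Custom primers are warranted when that readout shows infection but sequencing signal remains weak.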